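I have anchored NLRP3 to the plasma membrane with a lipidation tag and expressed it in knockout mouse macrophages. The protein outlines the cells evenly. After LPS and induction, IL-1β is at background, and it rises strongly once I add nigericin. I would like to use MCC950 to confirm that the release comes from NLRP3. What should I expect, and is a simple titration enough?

IL-1β appears in this assay when LPS has supplied the precursor and activated NLRP3 recruits ASC and caspase-1 to process it. MCC950 interrupts that sequence by keeping the NACHT domain closed. It can fail when an attached domain gathers NLRP3 into puncta that signal with no trigger, probably because the clustering loosens the closed state. Your protein is evenly spread and silent until nigericin arrives, so expect ordinary sensitivity. A simple titration is enough.

Prime and induce as before, add vehicle or 0.1, 1 and 10 µM MCC950 30 minutes before nigericin, and harvest at your usual time. Keep the solvent concentration equal across wells. Include untethered wild-type NLRP3 as a positive control for the drug, along with empty-vector cells and wells without nigericin. Calculate 100 × treated/vehicle separately for each construct, and repeat on independent days.

Release should fall toward background at the upper doses. If it does, you can report that the anchored protein supports conventional, MCC950-sensitive NLRP3 activation.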